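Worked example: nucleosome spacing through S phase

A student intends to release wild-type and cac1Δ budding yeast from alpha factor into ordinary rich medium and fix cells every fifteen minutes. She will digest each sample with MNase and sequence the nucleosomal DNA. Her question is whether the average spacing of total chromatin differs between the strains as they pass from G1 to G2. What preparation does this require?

Ordinary MNase-seq is sufficient. Extra preparation is needed when a cac1Δ time course uses EdU to isolate new DNA, because the analogue may activate the checkpoint and severely disrupt the mutant's S phase. This student is measuring total chromatin, so her cells never encounter a label, and unlabelled cac1Δ replicates with approximately normal timing. Neither an EdU pilot nor a density gradient would serve any purpose. She should collect the samples as planned, digest them to comparable extents and compare spacing between the strains at each time.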